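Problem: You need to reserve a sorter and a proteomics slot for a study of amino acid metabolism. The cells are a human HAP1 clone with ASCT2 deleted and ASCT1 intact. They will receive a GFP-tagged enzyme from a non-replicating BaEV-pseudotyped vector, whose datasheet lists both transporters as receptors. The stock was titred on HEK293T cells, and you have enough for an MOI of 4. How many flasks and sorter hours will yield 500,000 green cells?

Likely difficulty: The titre mostly reflects entry through ASCT2. Human ASCT1 alone can give an effective titre around a thousandfold lower, so a booking based on the datasheet could leave you with almost no sample.

Remedy: Deliver the enzyme with a VSV-G vector, which needs neither transporter. If BaEV must stay, postpone the booking and do the following.

1. Test several doses on this clone, with parental cells and a double knockout treated identically. Count about 100 positive events.
2. Subtract the double-knockout background to obtain the positive fraction f.
3. Calculate efficiency as r = −ln(1 − f)/MOI. Within the tested range, predict f = 1 − exp(−r × MOI).
4. Divide the required yield by (f × recovery).

If f were 0.002 and recovery 50%, you would have to sort 500 million cells, or about 28 hours at 5,000 per second. You could instead collect a few and expand them, then recheck receptor expression.

Caution: The size of the penalty rests on limited evidence and varies between clones, so book from your own pilot.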